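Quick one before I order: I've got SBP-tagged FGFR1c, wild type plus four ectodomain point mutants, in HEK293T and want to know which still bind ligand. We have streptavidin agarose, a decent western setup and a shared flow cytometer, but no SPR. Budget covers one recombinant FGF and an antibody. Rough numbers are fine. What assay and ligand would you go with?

I'd do a pull-down with untagged human FGF2 and a western-validated anti-FGF2 antibody. FGF2 binds FGFR1c well, and your tag already handles capture. FGF1 can stick to streptavidin agarose itself, making dead mutants look like binders, though this may vary between resins.

1. Lyse one 10 cm dish per construct, plus untransfected cells, in 1% Triton buffer with protease inhibitors.
2. Capture on 20 µL resin for 2 hours at 4°C, then wash.
3. Add 5 µg FGF2 in 500 µL (about 600 nM) for an hour, treating empty resin identically. Heparin is optional.
4. Wash quickly three times in buffer with 0.3% NP-40, then in PBS. Elute with 5 mM biotin, since boiling releases streptavidin near FGF2's size.
5. Blot for FGF2. Subtract the empty-resin signal, which should be well below wild type, and normalise to receptor detected by streptavidin-HRP or a total protein stain.

Retest positives at 2, 10 and 50 nM, because saturation hides weakened binding. Flow is better if surface binding matters, but needs labelled ligand and controls for heparan sulfate binding.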